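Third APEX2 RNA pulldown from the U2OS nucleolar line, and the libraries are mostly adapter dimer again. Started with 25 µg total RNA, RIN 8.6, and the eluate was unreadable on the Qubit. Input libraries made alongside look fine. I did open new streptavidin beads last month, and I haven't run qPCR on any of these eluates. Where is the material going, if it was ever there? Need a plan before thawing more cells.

My best bet is that little RNA was ever biotinylated, since good input libraries and RIN argue against library reagents or extraction. Unreadable eluates are common even when pulldowns work, so test leftovers first.

- Check labeling with a streptavidin dot blot of total RNA against an unlabeled control. If blank, use fresh peroxide and probe, and confirm nucleolar APEX2 and biotinylation by imaging. If still weak, try 5 mM biotin-aniline, since the usual 0.5 mM can limit yield, and check that enrichment holds. Biotin-phenol loses specificity at 5 mM.
- Check capture by spiking in a biotinylated transcript and assaying flowthrough and eluate. Unbound spike implicates the new beads, while missing spike suggests RNase or elution loss.
- Run RT-qPCR on eluates for 47S pre-rRNA versus GAPDH. Good enrichment over input means you're simply short of material, so dilute adapters five- to tenfold or use a template-switching kit.

Only make more libraries once qPCR shows enrichment.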